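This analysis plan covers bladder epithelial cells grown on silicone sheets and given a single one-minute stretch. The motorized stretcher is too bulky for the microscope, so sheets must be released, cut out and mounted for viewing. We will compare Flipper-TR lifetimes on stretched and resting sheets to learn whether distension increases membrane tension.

Cells will be stained alive and fixed during the stretch, because release and mounting would allow the response to fade. An elevated lifetime can persist through fixation. Every sheet will receive 4% paraformaldehyde for 15 minutes and be imaged after an equal wait. Since this use is unvalidated, we will process an osmotic pair identically, fixing cells in full-strength PBS and cells still swollen in half-strength PBS. If swelling fails to lengthen lifetime, a negative stretch result will be considered uninterpretable. Our endpoint is the relative difference from fixed resting sheets.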